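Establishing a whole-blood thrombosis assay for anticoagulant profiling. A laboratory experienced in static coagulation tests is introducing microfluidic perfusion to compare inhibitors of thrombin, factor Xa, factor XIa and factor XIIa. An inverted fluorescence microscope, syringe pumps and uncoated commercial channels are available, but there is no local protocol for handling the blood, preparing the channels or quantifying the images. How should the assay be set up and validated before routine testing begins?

Start with recalcified citrated blood over collagen and tissue factor at venous shear, and make that reproducible before adding a contact-driven surface. Both are useful, because strong tissue factor stimulation can mask FXIa and FXIIa inhibition.

Collect blood into 3.2% citrate with a 21-gauge needle, discarding the first tube and excluding donors on antithrombotics or recent NSAIDs. Keep it at room temperature and use it within four hours, ideally two. Omit corn trypsin inhibitor whenever contact activation is under study. Add DiOC6 at about 0.5 µg/mL and far-red fibrinogen at about 20 µg/mL, then incubate with inhibitor for ten minutes at 37°C, keeping DMSO matched and at or below 0.1%.

Coat channels with fibrillar type I collagen at 100 µg/mL for an hour, overlay with relipidated tissue factor or kaolin, and block with 1% BSA. Titrate tissue factor until fibrin appears at roughly three to five minutes. Recalcify to about 7.5 mM added calcium and 3.75 mM magnesium, preferably at an inlet junction, since premixing can clot the reservoir. Perfuse at 200 s⁻¹ and 37°C for 10 to 15 minutes. Flow rate equals shear rate times width times height squared, divided by six, so check blood consumption first. Prime carefully, as bubbles strip the coating.

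Image fixed positions every 30 seconds with constant, unsaturated exposure. Use one script to extract platelet coverage, fibrin onset and background-subtracted intensity. Labelled fibrinogen also binds platelets, so define the fibrin threshold using a hirudin-treated run.

For validation, measure vehicle replicates within and between days in five or six donors, with a within-day CV below about 20% as a reasonable target. Then run concentration curves for one reference inhibitor per class, in randomised order, treating the donor as the replicate. Thrombin and FXa inhibitors should work on both surfaces, and FXIa and FXIIa inhibitors on kaolin and possibly on tissue factor too. If you add short runs at arterial shear, keep collagen with tissue factor as a test surface for FXIIa inhibitors, since its fibrin can remain partly FXIIa-dependent while collagen alone leaves little to inhibit. This varies between setups, so check it with corn trypsin inhibitor. Include vehicle and a reference inhibitor in every routine session, repeating vehicle last to detect blood ageing.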